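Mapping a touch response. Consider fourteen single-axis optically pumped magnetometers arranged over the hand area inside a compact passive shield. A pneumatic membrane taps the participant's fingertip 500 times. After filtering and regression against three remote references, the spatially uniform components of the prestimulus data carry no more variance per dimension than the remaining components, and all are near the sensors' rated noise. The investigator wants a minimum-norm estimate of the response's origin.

Preprocessing should match the noise actually present. Small passive shields often leave strong, nearly uniform interference even after reference regression. In those circumstances, first-order homogeneous field correction is worth trying. It multiplies data and lead field by I − N pinv(N), where N contains the unit sensor orientations. A clustered array may lose around half its signal amplitude, yet localise better because it sheds proportionally more noise.

Here, the prestimulus data show no excess in the uniform components. The projection would discard three dimensions that are as quiet as the rest, together with whatever brain signal they hold. There is no dominant interference to justify that cost.

The ordinary analysis is therefore appropriate. Epoch the regressed recordings, estimate the noise covariance from the baseline, average the trials, and calculate the minimum-norm solution with the unmodified lead field. Express response quality as the absolute difference between peak and baseline means, divided by the baseline standard deviation. As with any small array, confirm that the maximum is anatomically reasonable and lies where the sensors have good sensitivity.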